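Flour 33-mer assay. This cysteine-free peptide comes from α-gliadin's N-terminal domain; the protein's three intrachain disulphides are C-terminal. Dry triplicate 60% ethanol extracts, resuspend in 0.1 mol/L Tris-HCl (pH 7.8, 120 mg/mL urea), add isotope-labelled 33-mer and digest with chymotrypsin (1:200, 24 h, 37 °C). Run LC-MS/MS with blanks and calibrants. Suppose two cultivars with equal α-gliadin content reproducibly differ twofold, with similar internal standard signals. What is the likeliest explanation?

Equal α-gliadin content need not mean equal 33-mer content. The α-gliadins are a large family encoded on chromosomes 6A, 6B and 6D, and the complete 33-mer occurs in only a subset of the D-genome proteins. Cultivars differ in the number and expression of those genes, and a variant with one substitution or a missing repeat will generally escape your transitions while still counting as α-gliadin.

Because there is no reduction step, it is worth asking whether intact disulphides restrict release, which a free labelled peptide would not correct for. To explain your result, release would have to be half as efficient in one cultivar. Yet the 33-mer lies in the flexible N-terminal region, outside the disulphide-linked domain, and has no cysteine to tether it after cleavage. About 2 mol/L urea and 24 hours of digestion should give good access, and both cultivars share the same disulphide arrangement, so any shortfall should be small and similar.

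Differential ion suppression or peptide loss is also a poor explanation. The labelled standard corrects for both from the point of addition, and its similar signals suggest that neither differs much.

The likeliest explanation is a real difference in α-gliadin composition: proteins carrying the intact 33-mer make up about twice as large a share of the α-gliadin in one cultivar, through gene copy number, sequence variation or expression at Gli-D2. You do not need to add reduction and alkylation to support that reading.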